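When fast cases set the deadline, slow ones get written off. A three-day assay can reveal cancer cells' resistance to paclitaxel yet miss their resistance to carboplatin, probably because carboplatin kills slowly and dying cells still get counted. Replicates may agree beautifully, since every well is read equally prematurely.

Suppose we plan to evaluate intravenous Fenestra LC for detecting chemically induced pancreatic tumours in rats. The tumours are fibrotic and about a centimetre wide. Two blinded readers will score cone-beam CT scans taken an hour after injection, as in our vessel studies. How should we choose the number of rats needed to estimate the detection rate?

Before counting animals, ask where that hour came from. It was chosen for something quick, and repetition cannot recover a difference that hasn't developed. Vessels correspond to paclitaxel here, and tumour uptake may correspond to carboplatin. More rats could simply buy us a precise underestimate.

We have grounds for suspicion. In KPC mice, this liver agent slowly gathers in spontaneous pancreatic tumours despite their poor perfusion. They become patchily bright by 24 hours, sometimes matching liver, and still hold contrast at six days. The evidence is slim, the mechanism unknown, and rats may differ.

So first scan a few rats with known tumours at one hour, 24 hours and several days. Confirm uptake by scanning excised tumours beside liver and kidney, and size the main study at whichever interval works best.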